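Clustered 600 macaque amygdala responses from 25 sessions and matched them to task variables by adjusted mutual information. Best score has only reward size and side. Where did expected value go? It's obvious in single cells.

Most likely reward size absorbed it. The best AMI score tends to undercount variables: correlated ones have nearby clusters that merge, so adding expected value can lower the score even if it's encoded. Pooling 25 sessions may blur them further if preferences shifted. Value cells could also be scattered across clusters, since AMI rewards variables that match the grouping.

Correlate the two variables, then see where your clearest value cells land. If they sit with reward size, swap in expected value and bootstrap the score difference over sessions, as it may be a tie. If they're scattered, check that you allow both tuning signs and that your conditions don't average over probability.

The direct test is cross-validated regression per cell, asking whether expected value adds anything beyond size and side. Let that decide how many variables to keep, and report AMI's best set at each count. If probability never varied, this design can't separate size from value.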